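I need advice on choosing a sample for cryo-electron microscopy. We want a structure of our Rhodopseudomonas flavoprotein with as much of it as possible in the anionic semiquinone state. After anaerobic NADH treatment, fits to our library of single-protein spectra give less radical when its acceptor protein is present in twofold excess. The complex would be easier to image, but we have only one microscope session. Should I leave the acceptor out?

Keep both candidates until you have counted their radicals by electron paramagnetic resonance (EPR). Your library assumes that semiquinone absorbs equally whether free or complexed. An acceptor can depress that absorbance while boosting the yield, so you might be discarding the richer sample.

Prepare both reactions as you would for grids and freeze them at the same age. Include resting proteins and standards of known spin concentration. Acquire everything at the same nonsaturating settings, integrate twice, and convert to radicals per flavoprotein after removing background and any acceptor signal. Your product should be about 13–15 G wide, so disregard a much sharper line.

Alongside this, find out whether the optical comparison was biased. Generate maximal semiquinone by anaerobic dithionite titration, then add only the acceptor, at the intended concentration. If the mixture promptly absorbs less than its dilution-adjusted components, while spins are conserved and the acceptor stays oxidized, binding is the likely cause. There is precedent from just one system, and yours could behave differently.

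Image the complex if its EPR occupancy is comparable or higher.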